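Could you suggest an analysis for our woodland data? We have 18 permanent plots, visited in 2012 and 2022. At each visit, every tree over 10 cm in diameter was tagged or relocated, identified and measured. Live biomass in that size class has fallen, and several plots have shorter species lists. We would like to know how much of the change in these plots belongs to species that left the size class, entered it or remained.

Most people would partition the two inventories directly, and here that is right. For each plot, loss is minus the 2012 biomass of species recorded only then, gain is the 2022 biomass of newcomers, and the remaining change belongs to persisting species.

When a survey catches only some of the individuals present, species come and go by luck, and you need a zero-year baseline from random halves of each catch. You tracked every qualifying tree, so that source of noise is absent. Report the three components as calculated, for these plots and this size class.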